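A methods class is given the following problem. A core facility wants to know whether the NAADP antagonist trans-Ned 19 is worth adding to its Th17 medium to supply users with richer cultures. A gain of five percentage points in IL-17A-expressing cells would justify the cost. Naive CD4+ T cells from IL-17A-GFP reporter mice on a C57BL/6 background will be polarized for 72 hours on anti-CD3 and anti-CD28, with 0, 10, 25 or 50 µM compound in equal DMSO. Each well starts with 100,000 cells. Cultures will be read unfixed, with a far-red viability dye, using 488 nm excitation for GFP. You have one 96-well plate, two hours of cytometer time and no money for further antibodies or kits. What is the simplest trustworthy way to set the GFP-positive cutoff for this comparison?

The obvious choice is one cutoff from a vehicle-treated negative culture, but that assumes the compound leaves background fluorescence unchanged.

Trans-Ned 19 is itself fluorescent, enters cells and labels acidic compartments, so your unfixed cells can carry it into the cytometer even after washing. It is excited mainly in the ultraviolet, which argues against a strong signal at 488 nm. However, that does not establish what cells look like after 72 hours at up to 50 µM. Accumulated compound, its breakdown products or altered lysosomes could raise green background. The risk is that negative cells cross a fixed cutoff and mimic a dose-dependent five-point gain.

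Equal DMSO controls only for solvent, and the viability dye cannot exclude brighter living cells. Compound in cell-free medium would miss accumulation. Nonreporter Th17 cells at each dose would be ideal, but require mice you may not have. Your own reporter cells, activated without polarizing cytokines, should express almost no IL-17A and provide a reasonable substitute without new reagents.

Four doses × two culture conditions × three replicates gives 24 wells, and 24 × three minutes is 72 minutes, so this fits both limits.

I would therefore grow those nonpolarized controls at 0, 10, 25 and 50 µM for the same 72 hours. With instrument settings fixed, gate live singlets, place each dose's cutoff at the 99.5th percentile of its own control, and apply it to the Th17 wells at that dose. As a precaution, check that it also clears the main negative population in those wells, since polarization could alter background.

I am unsure whether the compound will shift the background appreciably, but fairly confident that these gates will keep such a shift from passing as a five-point gain. If the four controls overlap, they simply give you one common cutoff.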